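To tell whether a ring has slid along a molecular thread, chemists watch for a methyl NMR signal moving upfield. That expectation comes from plain rings. With a flexibly attached porphyrin, the signal goes downfield, probably because the molecule folds, and a working shuttle seems broken.

Likewise, tables compiled from purified reactions say that TEV protease accepts methionine after its cut. In cells, beside a folded domain that probably obstructs it, the enzyme may barely cut that site. Both predictions make the unfamiliar case too much like the familiar one.

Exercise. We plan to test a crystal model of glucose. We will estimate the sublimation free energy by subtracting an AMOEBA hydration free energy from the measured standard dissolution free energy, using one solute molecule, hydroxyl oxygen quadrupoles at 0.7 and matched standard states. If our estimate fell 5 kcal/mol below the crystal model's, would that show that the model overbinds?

Solution. Our yardstick contains a rule learned on simpler molecules, and so assumes their behavior. Small alcohols, the source of the 0.7, stand where the plain rings and purified reactions stood. For glucose specifically, scaling to 0.6–0.7 makes hydration 4–6 kcal/mol less negative than the usual experimental figure. Subtracting that result lowers our sublimation estimate equally, so we could condemn a good crystal model.

Dilute glucose calls for unscaled oxygen quadrupoles. Divide the reduced components by 0.7, repeat in triplicate, and rebuild the cycle. Since the experimental figure is uncertain, also confirm a size-corrected diffusion coefficient near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Keep these simulations dilute, because full quadrupoles worsen diffusion near saturation.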